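Skimming the tendon literature, I could easily conclude that glycation lets collagen fibrils stretch much further. Yet stretch is quoted relative to a starting spacing, and the glycating agent methylglyoxal shortens that spacing. Treated fibrils can finish exactly where controls do and still score higher.

Antigen display can mislead in reverse. Degrading an abundant protein puts more of its fragments on the cell surface, but can also increase the molecules holding them, probably by relieving a fragment shortage. Fragment per holder then understates the gain. In each case the yardstick has moved.

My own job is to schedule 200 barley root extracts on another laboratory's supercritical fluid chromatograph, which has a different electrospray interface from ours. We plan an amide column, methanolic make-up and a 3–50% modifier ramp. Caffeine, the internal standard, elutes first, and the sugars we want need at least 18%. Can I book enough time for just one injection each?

That depends on a yardstick read at a different point in the run, since anything happening only there enters every result. Caffeine corresponds to the starting spacing and the holders. On some systems, areas in mostly CO2 are erratic despite make-up and reproducible retention, probably because the spray pulses. That would blur real differences between roots, with no consistent direction, so I need repeat injections to see it, where a comparison of group baselines wouldn't do. For this column and interface it's only a suspicion.

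Before booking, I'll run six injections of spiked extract from 3% and six from 14%, a few points below the first sugar. Pulsing should show as scatter confined to early peaks, easing at the higher start. I'll plan single injections from 14% if the ratios are precise enough and the sugars stay resolved. If caffeine merges with the front, I'll keep that start and choose a standard that elutes among the sugars.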